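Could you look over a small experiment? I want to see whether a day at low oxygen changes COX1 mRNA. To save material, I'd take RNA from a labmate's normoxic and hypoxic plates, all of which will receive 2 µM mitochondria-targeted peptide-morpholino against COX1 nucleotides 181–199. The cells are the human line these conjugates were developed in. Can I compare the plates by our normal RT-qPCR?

Yes. In that line, COX1 mRNA drops with the translation-blocking morpholino at the 5′ end. Yours binds internally and spares both translation and the transcript, so expect a normal baseline in the normoxic plates. If you ever borrow plates containing ribosome inhibitors, check their baseline first, since labs differ on how those affect this RNA. For now, match the delivery conditions, treat with DNase, and place your amplicon away from the binding site. Normalize to nuclear references that are stable in low oxygen, and run your usual comparison.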